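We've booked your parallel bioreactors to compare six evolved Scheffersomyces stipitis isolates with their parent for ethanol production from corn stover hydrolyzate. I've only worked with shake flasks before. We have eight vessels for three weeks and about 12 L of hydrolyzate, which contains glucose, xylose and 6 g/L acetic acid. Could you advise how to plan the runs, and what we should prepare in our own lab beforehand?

I'd do three runs, one a week, each with all seven strains, using fresh seed cultures and reshuffled vessel positions. Give the eighth vessel to a second parent. At 400 mL each, if the vessels allow it, you'll use 9.6 L, leaving enough for flask trials and seeds.

Oxygen is the critical setting, because too much gives biomass and too little stalls xylose use. Fix the airflow and stirring, since dissolved oxygen will read near zero. Start around 0.05 to 0.1 vvm and 300 rpm, aiming for roughly 2 to 4 mmol oxygen/L/h, with chilled condensers. Use 28 to 30 °C and hold pH 6.0 to soften acetate toxicity.

Beforehand, pool the hydrolyzate, adjust its pH, filter sterilize it and freeze it in single-run portions. Measure sugars, acetate and furans. Test the parent and two isolates in flasks at 50, 75 and 100% strength with your nutrients, and choose the strongest that the parent still ferments slowly. Rehearse a seed culture in half-strength hydrolyzate that supplies 1 to 2 g/L dry cells per vessel. Harvest all seeds at the same stage, while glucose remains, since cells already using xylose may rank differently.

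Allow five days per run and two for turnaround. Sample at inoculation and twice daily, booking HPLC time for about 260 samples. Compare xylose rate, yield and peak ethanol, since stipitis consumes ethanol as sugar runs out and endpoints can penalize your fastest strain. Include any pause after glucose runs out in the xylose rate, because an isolate's advantage may be switching sugars faster in acetate.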